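A hasty reader of platelet tests on freshly drawn, citrated blood might decide that plain saline always supports more clumping than saline with calcium. Yet with the activator TRAP, half an hour's rest appears to reverse that order. Nobody knows why.

Simulations can similarly suggest that acetate prefers magnesium to calcium when all charges are scaled by one factor. That factor underbinds calcium, probably because calcium keeps more of its charge. Each comparison rewards whichever candidate the shared setting happens to suit.

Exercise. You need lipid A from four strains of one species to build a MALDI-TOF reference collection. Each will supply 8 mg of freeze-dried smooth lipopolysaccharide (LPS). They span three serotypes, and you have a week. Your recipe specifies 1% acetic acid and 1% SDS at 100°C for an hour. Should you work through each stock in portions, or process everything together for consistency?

Solution. One recipe is being applied to differing materials, so some may fall outside its effective range. Hydrolysis strength corresponds to the delay or scaling factor, and the strains to the diluents or ions. Processing everything risks spending a whole stock on a scanty, unrepresentative reference. However, simply strengthening the treatment for everyone could damage lipid A.

Work in portions. Limited evidence shows that one strain can need roughly quadruple the acid, SDS and time that suffice for others of its species, and serotype alone won't identify it. Hydrolyse a little of each beside a known cleaver, then compare treated and untreated LPS by silver-stained SDS-PAGE. If the ladder remains, take both reagents to 2%, then 4%, with hourly samples for four hours. Prepare the reference under the gentlest successful conditions. For escalated strains, compare its spectrum with that of independently prepared LPS cleaved in 1 M acetic acid.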